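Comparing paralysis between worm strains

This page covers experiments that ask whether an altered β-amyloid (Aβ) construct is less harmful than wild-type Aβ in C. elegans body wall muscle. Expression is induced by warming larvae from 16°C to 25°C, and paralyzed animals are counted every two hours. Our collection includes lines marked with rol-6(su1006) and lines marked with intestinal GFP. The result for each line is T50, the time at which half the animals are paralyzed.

Compare paralysis only between strains that share a marker.

1. Look up each line's marker. Despite their abnormal movement, Rollers paralyze later than GFP lines with the same construct, which can mimic protection.
2. Run a wild-type Aβ reference with the same marker and smg-1 background alongside each test line, so that both share any marker effect.
3. Report T50(test) minus T50(reference) within each run, because timing varies between runs.
4. Never subtract a standard Roller delay. The evidence rests on few strains, so its size in yours must be measured.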